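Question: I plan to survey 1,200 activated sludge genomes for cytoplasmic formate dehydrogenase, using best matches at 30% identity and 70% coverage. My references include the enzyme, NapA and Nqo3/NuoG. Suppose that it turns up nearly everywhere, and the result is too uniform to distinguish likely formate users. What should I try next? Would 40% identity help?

Best answer: Either cutoff measures likeness along the whole chain, while catalysis can be abolished at a single position. Homologs that no longer bind a cofactor may still score highly, so tightening the threshold can discard divergent enzymes and leave impostors behind.

Your likely impostor is NuoG, from complex I. Offering it as a reference doesn't reliably divert it from the formate dehydrogenase count, and sparse references probably make matters worse. Apparent ubiquity could partly reflect ordinary respiration.

Whatever prevalence comes out, read the metal-ligand position in every hit before reporting it. Build an alignment with characterized enzymes and NuoG, anchored on a known enzyme structure. Keep cysteine or selenocysteine, reject clear absences, and set fragments aside as unresolved. If many genomes have complex I but seemingly no NuoG, broaden your references. Finally, recount genomes with and without the unresolved hits, and state what fraction of hits you rejected.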